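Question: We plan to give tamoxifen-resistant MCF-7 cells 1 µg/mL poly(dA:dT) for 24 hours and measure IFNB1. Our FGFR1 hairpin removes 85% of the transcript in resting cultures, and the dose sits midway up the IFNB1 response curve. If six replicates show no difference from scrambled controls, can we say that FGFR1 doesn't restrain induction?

Best answer: Most people would suspect a saturated response, but your mid-curve dose leaves room for an increase.

Look instead at when the 85% applies. It describes untreated cells, while your conclusion concerns treated ones. Whenever a treatment reverses the difference between two groups, they can respond alike even though that difference matters. If FGFR1 returns during your incubation, you could acquit a real suppressor with very tight error bars.

Transfected poly(dA:dT) can restore shRNA-silenced FGFR1 mRNA, partly or fully, within 24 hours, even while its level in controls holds still. The cause is unknown, and the evidence is limited to one hairpin and to mRNA.

Run both lines with mock treatment and with DNA, and measure FGFR1 in the same RNA as IFNB1. For each treatment, calculate the fraction remaining in knockdown cells relative to controls. If your 0.15 climbs toward 1 after stimulation, call the null inconclusive and ask the question again with a knockout or an acute inhibitor.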